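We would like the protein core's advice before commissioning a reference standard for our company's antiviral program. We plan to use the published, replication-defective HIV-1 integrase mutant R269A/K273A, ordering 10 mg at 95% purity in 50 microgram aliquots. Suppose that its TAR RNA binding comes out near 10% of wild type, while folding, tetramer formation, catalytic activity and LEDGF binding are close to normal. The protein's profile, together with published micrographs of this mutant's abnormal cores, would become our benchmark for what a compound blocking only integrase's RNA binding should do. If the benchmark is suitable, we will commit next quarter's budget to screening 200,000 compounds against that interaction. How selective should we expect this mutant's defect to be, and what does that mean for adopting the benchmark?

I would expect this mutant to look selective in your assays, but that does not establish that it loses only RNA binding in a virion.

Misfolding, failed tetramerization, a damaged active site and lost LEDGF binding could each explain a replication defect, but your assumed results largely exclude them. Impurities at 95% purity are also an unlikely explanation for such weak binding if wild type is prepared identically.

The substitutions themselves are harder to dismiss. They remove two positive charges from every subunit, in a C-terminal region that also engages DNA and proteins, and K273 is an acetylation site. At the high concentrations inside a particle, those side chains might support assembly beyond tetramers or contact with the capsid lattice. Your panel would miss either loss. LEDGF binds mainly the catalytic core, so normal binding says little about this surface.

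Could the micrographs close that gap? Misplaced viral RNA fits an RNA-binding defect, but similar eccentric particles arise from many integrase mutations and from allosteric inhibitors that aggregate the protein. These might all act through RNA binding, or might also disturb core assembly directly, and the images cannot distinguish the two. Weak TAR binding likewise does not tell you how much genomic RNA binding remains.

A compound that blocks only RNA binding would leave both side chains in place and might produce a milder or different phenotype. Your benchmark could therefore reject the compounds you want while rewarding aggregators.

I would use the mutant as a low-binding assay control, but would not adopt the combined profile as the definition of selective inhibition or commit the budget on that basis. I am confident that selectivity is unproven, though unsure whether a second defect actually contributes to the abnormal cores. Fund a small pilot against wild-type integrase and RNA first, with counterscreens for aggregation and direct RNA binding, and treat core morphology as an observation rather than a pass criterion.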